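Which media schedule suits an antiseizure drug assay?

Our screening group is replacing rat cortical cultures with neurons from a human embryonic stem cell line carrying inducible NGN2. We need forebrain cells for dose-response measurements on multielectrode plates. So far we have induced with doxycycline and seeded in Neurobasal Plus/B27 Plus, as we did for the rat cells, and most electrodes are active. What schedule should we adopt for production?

Seed in standard Neurobasal with B27 minus vitamin A, and wait seven days before bringing in Plus. Just after induction, NGN2 neurons are still open to positional cues, and Plus drives them toward a more posterior state. Active electrodes cannot expose this, so your dose-response curves could describe a cell type you never meant to screen. Added a week later, Plus encourages firing and leaves identity largely intact.

You must also establish forebrain fate to begin with. Before any doxycycline, run six days of LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM), with one day in E6 and five in N2B27. Wash, induce for two days at 2 µg/mL, and then seed. Patterned cells still need the week without Plus.

This approach was developed in a handful of iPSC lines, so validate it in your embryonic line. Split a batch between immediate, day-seven and no Plus. Two weeks after seeding, most cells should show FOXG1 and TBR1 under the delayed schedule, with little HOXA1 or PRPH.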